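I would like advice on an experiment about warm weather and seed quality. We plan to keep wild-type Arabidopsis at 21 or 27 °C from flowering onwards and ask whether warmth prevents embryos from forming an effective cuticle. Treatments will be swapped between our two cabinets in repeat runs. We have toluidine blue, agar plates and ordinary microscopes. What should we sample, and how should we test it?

A cabinet effect could masquerade as a temperature effect, but swapping the treatments covers that.

What needs care is that you want to place a fault in time. A protective layer can be permeable because it is unfinished, badly made or subsequently damaged, and the sampling stage determines which explanations remain open.

Seedlings would leave later damage open. In mutants, they can be leaky although the embryos stain normally, possibly because elongation stresses a weak cuticle. Whether warmth does likewise is untested here, but you could wrongly conclude that sealing never occurred. Young embryos are also ambiguous, because they normally admit dye until permeability starts declining around mid torpedo.

So dissect embryos that fill the seed but are still immature. Temperature changes developmental speed, so mark flowers, stain an age series in each cabinet, and match the groups by stage. Put undamaged embryos in baskets, immerse them for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. If warmth impairs sealing, its fully expanded embryos should stain more often or more extensively than the largely pale controls.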